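Can switching a gene off sooner weaken the effect? It can when CRISPR interference targets a gene that bacteria need to use their only food. Induction at inoculation may slow growth less than induction once growth is established, possibly because poorly repressed cells take over. Extra time under a handicap is also extra time for the least handicapped to multiply.

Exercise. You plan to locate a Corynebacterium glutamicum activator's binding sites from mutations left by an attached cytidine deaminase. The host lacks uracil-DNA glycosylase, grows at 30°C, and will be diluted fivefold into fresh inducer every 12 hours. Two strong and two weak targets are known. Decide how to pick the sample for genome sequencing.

Solution. A possibly harmful treatment is again acting on a multiplying population. Cells with few edits correspond to the poorly repressed cells, and may gain ground until real sites drop below detection. Here the handicap would come from accumulating mutations, so the time to adjust is the harvest.

Although edits are inherited, their frequency need not keep rising. In Pseudomonas it can turn downward after about 24 hours of induction, probably because edited lineages are outgrown. Whether and when that happens in this host must be tested. Store pellets from 12, 24, 36 and 48 hours, read all four promoters by Sanger sequencing, and follow each one's most edited base. Choose the peak pellet, sampling later if no peak has appeared.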